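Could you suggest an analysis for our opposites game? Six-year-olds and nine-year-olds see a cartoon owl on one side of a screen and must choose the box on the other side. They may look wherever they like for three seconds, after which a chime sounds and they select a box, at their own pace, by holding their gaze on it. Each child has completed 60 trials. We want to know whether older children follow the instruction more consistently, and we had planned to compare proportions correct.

Your plan fits. Accuracy needs splitting by cue-to-saccade time when the scored response is a quick first glance that a sudden stimulus can hijack. Your children look freely for three seconds before choosing, so any reflexive glance at the owl is over and never scored. Fit a logistic model of correct choices with age group as a predictor and a random intercept for each child, and report both proportions with intervals. Estimates of reflex timing vary between labs, though on a far shorter scale. Just confirm that your logged selections follow the chime.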